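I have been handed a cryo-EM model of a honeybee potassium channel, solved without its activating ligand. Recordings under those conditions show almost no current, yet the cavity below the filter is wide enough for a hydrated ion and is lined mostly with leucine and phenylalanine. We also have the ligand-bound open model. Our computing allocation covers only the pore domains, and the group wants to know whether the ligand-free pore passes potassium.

My instinct is to pin the backbone, since I am cutting away its supports. But a greasy cavity can shut by losing water, and that may require the inner helices to draw together and rotate. Pinning them could make a closed pore conduct like an open one, even with mobile side chains.

So both models get minimization and about 50 ns of backbone-restrained filling, and then every protein position restraint comes off. I will allow at least 200 ns without voltage, continuing until cavity water, opposing helix distances, side-chain orientations and hinge hydrogen bonds settle. Next come five to ten unrestrained replicas, about 1 µs each, at 300 mV in 1 M KCl. Current is I = Ne/t for N net crossings in time t.

I will trust compaction only if it is small, repeatable, missing from the open model and leaves the tetramer intact, without invading lipids. Water and current must both drop well below the control before I write "non-conducting". That verdict will describe the relaxed model, which may differ from the bee's actual resting state.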